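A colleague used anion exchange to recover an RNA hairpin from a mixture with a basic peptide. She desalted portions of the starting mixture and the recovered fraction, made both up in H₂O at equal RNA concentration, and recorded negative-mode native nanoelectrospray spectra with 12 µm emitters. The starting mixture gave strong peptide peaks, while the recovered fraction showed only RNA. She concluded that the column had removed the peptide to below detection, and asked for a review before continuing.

Her conclusion is sound. An RNA-only spectrum deserves suspicion when the sample is sprayed from D₂O, as NMR leftovers often are. That solvent can almost abolish peptide signals in negative mode, probably through extensive sodium adduction, while leaving RNA visible. Such samples call for a matched run in ordinary water, and may benefit from roughly 1 µm emitters, ammonium acetate or in-source activation.

Both of her samples were made up in H₂O, however, so that cause is absent. The wide emitters are no reason by themselves to repeat the work, and a solvent series would add nothing. Her starting mixture also shows that this peptide gives negative ions alongside this RNA under her conditions.

She should finish in the normal way. She can confirm the hairpin's mass from its charge states, inspect the positions where the peptide appeared before purification, and report that no peptide was detected in the recovered fraction. If she needs a numerical limit, she can spike in known amounts of peptide. The RNA can go forward to her next experiment.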